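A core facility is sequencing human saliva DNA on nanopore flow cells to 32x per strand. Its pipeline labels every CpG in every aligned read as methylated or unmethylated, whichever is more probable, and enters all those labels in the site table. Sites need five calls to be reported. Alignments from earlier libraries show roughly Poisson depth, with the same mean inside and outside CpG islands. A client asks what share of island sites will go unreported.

Each site receives N calls from overlapping reads, and V of them reach the table. When a pipeline discards low-confidence calls, failures can cluster at particular island sites, pushing V below five despite ample depth. Losses must then be counted by genomic context.

Here every label enters the table, so V = N and the ordinary coverage calculation holds. With Poisson depth,

P(V < 5) = exp(−32) × (1 + 32 + 32²/2 + 32³/6 + 32⁴/24).

This is below one in a billion. Tell the client that essentially all mappable island sites should be reported.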